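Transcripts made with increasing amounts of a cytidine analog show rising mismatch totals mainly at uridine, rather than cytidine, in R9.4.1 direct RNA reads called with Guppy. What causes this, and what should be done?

Most likely the analog is going in at C as intended. U is already the most error-prone base with R9.4.1 and Guppy, and pooled mismatches can rise most there even when C is modified. The signal reflects about five bases at once, and the model wasn't trained on your analog, so it may tip fragile neighboring U calls into errors, though that mechanism is unproven. The rise with dose fits real incorporation, but the totals don't tell you which base was replaced.

First make sure your totals are grouped by reference base. If they're grouped by called base, analog read as U will appear as a uridine error. Divide by the coverage of each base as well, since raw totals depend on composition and depth.

To identify the modified base, subtract the unmodified mismatch rate at each position, ideally using several independent controls. Rank the positions and count reference bases in the top and bottom 5%. Expect C to be enriched at the top relative to both the bottom and the whole transcript. Check that this survives other cutoffs and disappears when you compare controls with each other.

Then split the reference U positions by distance to the nearest C. A neighbor effect will be concentrated within about two bases of a C, while more distant U positions stay near baseline. If so, keep the transcription as it is and change the score to count mismatches and deletions across five-base windows containing C. Keep the Guppy version and model fixed, and include failed reads so that you retain heavily modified molecules.

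If U dominates the top sites and U positions far from any C also rise, suspect that some of the stock has deaminated to the uridine analog, which would be incorporated at U. Less likely, the analog itself pairs with template A, a known behavior of N4-hydroxycytidine. Raising UTP should suppress either. LC-MS of the stock and a nucleoside digest of the RNA will reveal a deaminated contaminant, in which case use a fresh lot, stored in small aliquots.

For quantification, calibrate the window score against LC-MS on a few samples. If it remains too noisy, compare current levels with the unmodified control using nanopolish eventalign or Nanocompore.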